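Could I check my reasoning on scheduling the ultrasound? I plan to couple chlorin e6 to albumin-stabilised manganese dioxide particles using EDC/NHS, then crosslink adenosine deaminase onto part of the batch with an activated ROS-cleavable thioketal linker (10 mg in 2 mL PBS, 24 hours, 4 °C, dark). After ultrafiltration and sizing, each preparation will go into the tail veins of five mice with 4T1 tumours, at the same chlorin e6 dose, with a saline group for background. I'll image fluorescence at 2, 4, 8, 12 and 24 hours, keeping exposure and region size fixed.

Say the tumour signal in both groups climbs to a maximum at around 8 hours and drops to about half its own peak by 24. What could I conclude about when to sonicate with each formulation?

The fluorescence comes from chlorin e6, which is also your sonosensitiser, so imaging follows the component you want in the tumour when the ultrasound goes on. After subtracting the saline background, the signal is roughly the amount present multiplied by its brightness in that formulation and the fraction of light that escapes the tissue.

I do wonder whether crosslinking the enzyme changes that brightness, since it could alter the dye's surroundings and quench it or shift its spectrum a little. But suppose it cut the signal by a third. Every point on that curve would fall by a third, the maximum would still be at 8 hours, and the 24-hour value would still be half the peak. It would matter for claiming that one formulation delivers more dye, but you are reading each curve against itself. To mislead you about timing, the enzyme's effect would have to change substantially over those hours and also happen to reproduce the time course of the enzyme-free particles. That seems a stretch.

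So I would sonicate at about 8 hours after injection for both formulations. Adding the enzyme has not shifted the peak at the resolution you sampled, and using one interval keeps the treatment comparison simple. The exact maximum could lie anywhere between your 4-hour and 12-hour readings, so 8 hours is a sensible working choice, whereas waiting until 24 would leave you with only about half the peak signal.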